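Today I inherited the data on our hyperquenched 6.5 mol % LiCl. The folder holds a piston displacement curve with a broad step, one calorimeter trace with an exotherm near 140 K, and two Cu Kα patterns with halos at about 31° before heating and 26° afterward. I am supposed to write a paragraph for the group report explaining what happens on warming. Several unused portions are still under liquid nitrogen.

My first impulse is to write that it transforms like water. However, a salt-dominated glass that simply softened and expanded near 140 K would leave the same folder of data. I need to know whether the dense and expanded states have different glass transitions.

I will pressure-anneal a spare portion, taking it to 175 K at 1.9 GPa, releasing to 0.15 GPa at 140 K, and quenching. Then I will heat at 30 K/min just through the exotherm, stop before crystallization, anneal for 30 minutes near 128 K, cool and heat again.

The first heating carries the decision. A glass transition near 120 K would point to polyamorphism. Its absence, with one large step near 140–142 K in both runs and in a concentrated reference, would point to relaxation. That large step in the second run alone would be inconclusive.

I also want diffraction every 2 K to see whether the halo jumps or drifts. Since other groups' results are mixed, I will verify that my procedure separates pure water from the concentrated reference. For now, my paragraph will report the shift and provisionally attribute it to relaxation, given the composition.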